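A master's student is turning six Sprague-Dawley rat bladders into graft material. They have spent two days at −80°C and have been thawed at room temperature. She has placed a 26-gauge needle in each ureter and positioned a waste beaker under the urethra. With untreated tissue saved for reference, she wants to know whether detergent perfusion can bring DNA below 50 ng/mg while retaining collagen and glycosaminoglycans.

**1. What should she change before pumping, and why?**

She should cut away the apex to let fluid escape freely. Relying on the urethra inflates the organ, which thins the wall, costs roughly half or more of its collagen and glycosaminoglycans, and doubles or triples leftover DNA.

**2. How should she run the perfusion?**

At 3 ml/min, she should give 6 hours of 1% Triton X-100, 1 hour of deionized water and 2 hours of 1% sodium dodecyl sulfate, followed by a 24-hour deionized water rinse. Any bulging means the outlet needs clearing or enlarging. If nuclei persist in a thinned wall, she should inspect drainage before adding detergent time.

**3. How will she know it worked?**

The evidence is narrow, so she should confirm that DAPI shows no nuclear material and that thickness and matrix content resemble her reference. Her DNA target refers to dry mass, so she must divide wet values by (1 − water fraction). At 80% water, that multiplies them by five, and nuclease treatment may still be necessary.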